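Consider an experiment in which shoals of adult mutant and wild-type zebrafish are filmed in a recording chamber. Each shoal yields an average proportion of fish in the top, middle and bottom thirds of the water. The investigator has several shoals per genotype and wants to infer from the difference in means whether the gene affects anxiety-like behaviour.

A quick subtraction would mistake the gene's effect in that chamber for its effect everywhere. To see why, write expected bottom occupancy as

p = b + cE + gM + kME,

where M is 1 for mutants, E is 1 for exposure to the room, and each is otherwise 0.

Subtracting wild type from mutant gives D(enclosed) = g and D(exposed) = g + k. A mutant that overreacts only to exposure has g near zero and a large k, so the chamber erases its phenotype. Comparing wild types between settings measures only c, which says nothing about k.

All four combinations are therefore necessary. Film each genotype enclosed and uncovered mid-room, using fresh shoals and matching tank, water depth and brightness. Estimate k = D(exposed) − D(enclosed), with shoals as replicates. Repeat for the top third, where enclosure can reveal surface-dwelling. Declare a negative only when intervals exclude meaningful effects in both settings.

Evidence on how often k is large remains thin, and k includes any lighting or background differences. Cross-check by covering and exposing home tanks.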